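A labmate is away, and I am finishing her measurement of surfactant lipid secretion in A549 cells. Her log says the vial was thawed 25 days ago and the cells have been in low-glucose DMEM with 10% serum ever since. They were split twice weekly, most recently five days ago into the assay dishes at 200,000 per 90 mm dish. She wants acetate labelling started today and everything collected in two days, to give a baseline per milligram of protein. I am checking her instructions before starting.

Start the label today and collect in two days, just as she asks. I would worry about 25 days if the cells had spent them in one dish. Monolayers left that long lose nearly all phosphatidylglycerol synthesis, secrete poorly and contain many dying cells, probably through crowding, even while they appear to be maturing. Her cells have been passaged throughout, and these dishes were seeded sparsely five days ago. The relevant clock starts at that plating, so collection lands on day 7, when secretion relative to protein should be around its best.

This afternoon I will change to serum-free medium containing 0.5 µCi/mL carbon-14 acetate. Once the 48 hours are up, I will save the medium, extract its lipids for counting and measure protein in the cell layer. Her baseline will be lipid counts per millilitre, multiplied by millilitres of medium and divided by milligrams of protein. An unlabelled companion culture will get the routine viability stain. Nothing in the log calls for a new vial or a different schedule.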